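A quick glance at DNA profiles would suggest that human cells treated with a p97 inhibitor are dividing normally. In fact they barely advance. Entry into each cell-cycle phase and exit from it apparently slow together, preserving the proportions. In general, how much occupies a compartment cannot tell you how much passes through.

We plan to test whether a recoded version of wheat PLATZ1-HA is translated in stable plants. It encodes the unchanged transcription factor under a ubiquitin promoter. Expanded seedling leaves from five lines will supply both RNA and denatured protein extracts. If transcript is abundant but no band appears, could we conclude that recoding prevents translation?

That would read a rate from a standing amount, which also depends on departures. Translation corresponds to entering a phase, and degradation to leaving it, though here the danger is a quick exit. Even ordinary PLATZ1-HA can be undetectable in leaves, probably through proteasomal turnover, so a working design could be abandoned. Look where native expression is highest and the protein can accumulate.

1. Blot apices with their nodes at about four leaves, or stems just beginning to elongate, beside nontransgenic equivalents.
2. For unexplained blanks, give living leaf protoplasts from each line 50 µM MG132 or DMSO.
3. Extract at zero, two and four hours. Accept a specific 32 kDa band in either test as evidence of translation.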